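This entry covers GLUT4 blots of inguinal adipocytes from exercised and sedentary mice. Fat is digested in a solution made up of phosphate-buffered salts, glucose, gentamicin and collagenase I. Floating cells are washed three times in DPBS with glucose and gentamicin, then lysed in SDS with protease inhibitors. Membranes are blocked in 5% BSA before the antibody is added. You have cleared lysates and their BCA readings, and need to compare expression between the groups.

1. Load about 10 µg per lane from the BCA readings, and normalize to total protein as usual. Those measurements mislead when cells are isolated in BSA, which survives washing and gets counted as cellular protein. Here the digestion and wash solutions contain none, so the readings can be used as they stand.
2. Image total protein directly after transfer, then block. The BSA in the blocking solution arrives after both protein measurements and cannot inflate either one.
3. Probe for GLUT4 and measure the band near 54 kDa, using your normal antibody controls. No added albumin passed through the gel, so there is no carryover band to investigate.
4. Include a series from 2.5 to 20 µg, because saturated signals can look precise in replicates. For each lane, divide its fraction of the summed signal by its fraction of the summed load. Values near 1 show a proportional response.
5. Divide each GLUT4 signal by its lane's total protein signal to allow for uneven loading and transfer. Compare these ratios between exercised and sedentary mice.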